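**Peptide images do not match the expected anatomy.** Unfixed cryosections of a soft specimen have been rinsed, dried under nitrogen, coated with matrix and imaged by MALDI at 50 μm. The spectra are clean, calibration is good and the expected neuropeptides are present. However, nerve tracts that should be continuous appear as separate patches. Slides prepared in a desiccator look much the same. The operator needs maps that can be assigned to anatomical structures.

**Likely cause.** Capillary forces crack delicate tissue during evaporation, whatever its speed. Compare photographs taken before rinsing and after drying.

**Remedy.** Rinse fresh sections, finishing in isopropanol, and keep them submerged in it inside a critical point dryer. Replace the solvent with liquid CO₂, exceed 1200 psi and 31 °C for 4 min, then depressurize gradually with the chamber warm. This avoids a liquid–gas interface and reduces cracking while retaining mappable neuropeptides.

**Check.** The benefit is known only qualitatively, in planarians, so verify structure and peptide localization on adjacent sections.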